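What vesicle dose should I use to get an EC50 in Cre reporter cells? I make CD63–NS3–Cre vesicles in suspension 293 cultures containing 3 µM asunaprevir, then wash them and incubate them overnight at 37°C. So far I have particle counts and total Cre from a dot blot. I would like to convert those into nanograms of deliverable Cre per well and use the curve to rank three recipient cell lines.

Best answer: Remake the vesicles without asunaprevir before fitting any curve. Your dot blot counts anchored and free Cre together, and this batch is probably almost all anchored. Washing and warming, even for three days, does not appreciably release it, so a flat response could be wrongly blamed on the recipient cells. With no inhibitor, NS3 appears to cut slowly enough for loading and release both to occur during production.

Collect drug-free medium at 48 hours, purify cold and skip the overnight incubation. Run a western with Cre standards, using your old batch to identify the fusion. Then calculate:

Free Cre per well = particles added × total Cre per particle × free/(free + fusion).

Confirm that proteinase K destroys the free band only with detergent, and that unanchored Cre loads negligibly.

Endosomal escape is a separate hurdle. Even intein-loaded vesicles can need about 50 µM chloroquine for detectable activity, so titrate its toxicity in each line and test with and without it. The loading evidence is only qualitative blotting from one producer line, so measure every batch.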